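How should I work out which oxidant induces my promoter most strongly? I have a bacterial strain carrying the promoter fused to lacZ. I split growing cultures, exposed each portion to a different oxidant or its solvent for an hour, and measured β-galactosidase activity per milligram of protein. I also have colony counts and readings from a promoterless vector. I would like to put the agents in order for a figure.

Most people would divide treated by untreated activity and sort the ratios. However, oxidants can inactivate β-galactosidase, each to a different extent, so a strong but damaging inducer may come last. Your solvent, vector and survival controls cannot reveal this.

Rank by quantitative RT-PCR instead. From at least three independent cultures, measure lacZ, the native transcript and a reference you have confirmed is steady, including controls without reverse transcriptase. Calculate ΔCt = Ct(target) − Ct(reference). With near-perfect amplification efficiency, fold induction is 2^(ΔCt control − ΔCt treated).

Before trusting activity, check every dose twice. First, incubate extract from untreated, LacZ-expressing cells with the agent or solvent for an hour, withholding reducing agents until the assay. Second, treat cells carrying a constitutive fusion and see whether activity falls relative to lacZ mRNA. Evidence on which doses spare the enzyme is thin, so accept only those where neither check shows a loss beyond replicate scatter.

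Report activity and mRNA from the same flasks, and follow the mRNA if they disagree.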